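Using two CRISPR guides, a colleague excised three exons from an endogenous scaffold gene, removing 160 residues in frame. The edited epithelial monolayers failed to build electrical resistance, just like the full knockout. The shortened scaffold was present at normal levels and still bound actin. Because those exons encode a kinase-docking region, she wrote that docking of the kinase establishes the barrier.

Make small in-frame edits, removing 10 to 25 codons each, that cover the excised stretch and both adjoining stretches without gaps. Exon removal creates a large internal deletion, which can disable a neighboring element even at the native locus, with abundance and actin binding preserved.

In parallel, rescue the knockout with tagged, nested truncations of one isoform, including pieces without the docking region. Score resistance as (variant − knockout)/(wild type − knockout) within each experiment.

If a small edit inside the region breaks the barrier, her assignment gains support. If only a flanking edit does, and a fragment containing that flank rescues alone, credit the flank.

Next, replace each required segment with an equally long scrambled or unrelated one. A restored barrier marks a probable spacer, though the scaffold's other activities need their own tests. Use surface substitutions inside compact folds.

Consider the kinase only if its site matches the map, then test several mutations that prevent docking. At present, the evidence shows only that this allele fails to support a barrier.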